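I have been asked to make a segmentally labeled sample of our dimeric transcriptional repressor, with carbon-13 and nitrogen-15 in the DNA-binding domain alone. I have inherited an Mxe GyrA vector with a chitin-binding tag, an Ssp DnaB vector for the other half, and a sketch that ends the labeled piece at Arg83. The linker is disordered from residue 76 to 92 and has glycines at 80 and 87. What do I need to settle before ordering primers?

Arg83 presumably came from a cleavage table, but release is only one of my concerns. What reaches my NMR tube is fusion expressed × fraction intact at harvest × fraction thiolyzed × fraction ligated. In a warm culture, Arg, Lys and Gln junctions can hydrolyze so readily that close to half my labeled domain could become a free acid that cannot ligate.

So my main decision is to end at Gly80, with Gly87 as the spare. I expect to lose a tenth or less that way, and plenty of thiol should still release a useful amount.

I'll grow it unlabeled first, inducing for about six hours at 25 °C, and run a gel with no thiol in the sample buffer. After dividing each band's intensity by its mass, I get the loss as free intein / (free intein + fusion). If that is high, I'll switch sites or try 18 °C. Cold also reduces expression, so I must compare intact fusion per liter.

Next I'll load chitin without thiols and incubate in 200 mM MESNA with strong HEPES buffering, pH 7.4, for at least 12 hours at room temperature. I should check the beads for leftover fusion and look for a product 124 Da heavier than the free acid.

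The partner needs its own gel, because DnaB fusions can cleave completely inside cells. I could expose its cysteine with a protease instead.

Before ordering isotope, I'll ligate as near 1 mM as the pieces tolerate. Ours is a dimer, so ligating half the chains would give only a quarter fully ligated dimers. I'll recover leftovers for another round, then test DNA binding, since I am introducing a cysteine.

If soluble pieces still join badly, split-intein trans-splicing in vitro is my fallback, though it alters more of the linker.

The evidence for glycine is narrow, and other labs report mixed outcomes, so my pilot decides. I won't assume it applies to other inteins or folded junctions.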